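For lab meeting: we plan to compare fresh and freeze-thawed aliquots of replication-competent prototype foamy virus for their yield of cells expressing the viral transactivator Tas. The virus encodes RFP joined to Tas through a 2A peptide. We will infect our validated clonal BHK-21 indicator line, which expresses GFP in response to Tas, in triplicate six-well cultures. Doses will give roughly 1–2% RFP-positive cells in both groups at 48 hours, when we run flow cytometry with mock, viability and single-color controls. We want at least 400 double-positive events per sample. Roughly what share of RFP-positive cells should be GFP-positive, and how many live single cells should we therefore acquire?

Because the 2A peptide makes RFP and Tas from the same translation product, a cell with detectable RFP should generally have made Tas. Your indicator line is clonal and validated, so a large unresponsive subpopulation is unlikely. GFP does need time to be transcribed and to mature, and a replicating virus will have produced some recent infections at 48 hours. However, RFP must mature too, and Tas strongly activates its target promoter, so red-only cells should be a minority. I would expect roughly 80–90% or more to be green, although that is an estimate from the mechanism.

The thawed stock may need a larger inoculum, bringing more inactive particles and debris with it. Carried-over RFP is unlikely to resemble new expression after two days, and your viability stain removes dead, autofluorescent cells. Foamy virus also fuses BHK-21 cells, and syncytia will be lost from the singlet gate, but at a matched 1–2% infection that loss should be modest and similar between groups. Since you are matching the positive fractions by dose, the freeze-thaw effect will appear in the yield per volume of stock.

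At the low end of 1% RFP-positive cells, with 80% of those GFP-positive, 400 double positives requires 50,000 live single cells on average, so about half of such samples would fall short. Doubling that gives about 800 events, with a counting error near 3.5%, and still gives about 500 if only half the red cells are green.

Expect most RFP-positive cells to be GFP-positive, and go ahead with 100,000 live single cells per sample. A six-well culture supplies that easily, and the risk of missing your target is small.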